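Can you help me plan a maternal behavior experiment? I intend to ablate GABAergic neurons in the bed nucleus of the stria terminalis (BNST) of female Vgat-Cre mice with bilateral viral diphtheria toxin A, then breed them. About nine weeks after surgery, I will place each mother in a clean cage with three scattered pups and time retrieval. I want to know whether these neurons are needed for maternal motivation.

The clean cage at nine weeks is what catches my eye. By then, males with this ablation are almost without exception epileptic, they seize especially after such moves, and upward of a third die within four months. If the cause is a loss of feedback inhibition onto the posterior basolateral amygdala, I would expect females to be vulnerable too, but you need to check yours. A stopwatch would record a mother recovering from a seizure as ignoring her pups.

Video ablated and control females through a cage change at the planned testing age. Get blinded modified Racine scores, covering facial movements, nodding, unilateral clonus, bilateral clonus with rearing, falls and death, and look into any mother found dead. Negative footage makes seizures less of a worry without ruling them out.

If signs or unexplained motionless spells appear, start by trying synchronized video and EEG during transfer and retrieval in some mothers from each group. Examine latencies with and without seizures and recovery. Should the mothers seize, report the retrieval result together with their epilepsy and drop the claim about motivation.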